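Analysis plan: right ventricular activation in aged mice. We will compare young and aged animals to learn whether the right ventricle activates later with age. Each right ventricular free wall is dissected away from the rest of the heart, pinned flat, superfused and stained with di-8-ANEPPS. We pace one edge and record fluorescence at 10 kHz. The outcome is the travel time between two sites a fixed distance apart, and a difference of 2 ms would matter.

We will time activation at 50% of upstroke amplitude. In intact mouse hearts paced from the left ventricle, this criterion can run about 2 ms late over the right ventricle, because light that probably comes from the septum adds a slow second phase. Such signals need retiming by their derivative peak. Our dissected walls have no septum beneath them, so the standard criterion is appropriate. After routine trace checks, we will subtract the near site's crossing time from the far site's, average across beats for each animal, and compare the age groups.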